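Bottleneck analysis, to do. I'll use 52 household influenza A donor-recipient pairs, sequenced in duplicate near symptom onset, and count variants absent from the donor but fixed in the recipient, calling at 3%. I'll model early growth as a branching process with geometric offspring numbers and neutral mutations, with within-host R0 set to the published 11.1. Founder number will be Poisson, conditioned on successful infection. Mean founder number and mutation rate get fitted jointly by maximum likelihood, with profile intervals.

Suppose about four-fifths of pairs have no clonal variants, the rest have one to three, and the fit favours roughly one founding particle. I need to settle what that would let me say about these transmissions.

I could say that these transmissions have a very tight bottleneck, with infection typically established by one or a few virions.

A new mutation becomes clonal only if all the surviving virus descends from a genome carrying it. That happens readily with one successful founder and almost never with several. Clonal variants in a fifth of pairs therefore require single-lineage infections to be common, and the many zeros are expected because most founding lineages expand before acquiring a mutation.

Could some of these variants have been present in the donor below 3%? They could, but going from rare to fixed within days also points to very few founders, so this would mainly inflate the fitted mutation rate. The exact R0 is not critical either, since at 11.1 only about 9% of founding lineages die out, and halving it raises that to just 18%.

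I'll report the mean founder number conditional on infection, with its profile interval, as a count of particles that initiated infection. The number inhaled could be far larger.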